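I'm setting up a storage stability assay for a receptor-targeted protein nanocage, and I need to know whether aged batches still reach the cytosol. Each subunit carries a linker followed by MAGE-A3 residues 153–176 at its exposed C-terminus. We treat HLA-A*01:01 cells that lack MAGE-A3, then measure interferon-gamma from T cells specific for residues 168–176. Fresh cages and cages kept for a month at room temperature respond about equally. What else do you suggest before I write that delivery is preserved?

Your subunit and your epitope both end at residue 176. The proteasome therefore has no C-terminal cut to make, and the epitope may load HLA directly at the cell surface. A batch that had lost all its escape activity could still stimulate your T cells, so the matching responses do not yet show stability. Extra controls could reveal this background, but you need a different reporter to be rid of it.

First, keep residues 153–167 as the upstream flank and extend the native sequence to 183, 189 and 192, giving tails of 7, 13 and 16. I would expect one of the longer two to win. Don't settle for adding a couple of residues. That can stop outside loading, but it also tends to stop presentation after uptake, probably because very short tails are cleaved poorly. This guidance comes from one HLA-A*02:01 epitope on an antibody, so your allele and cage need their own screen.

Second, expose cells to fresh preparations at 0.2–1 µM of the fusion subunit, with one plate at 4 °C for 3 hours and another at 37 °C for 18 hours. Include your present construct, and wash before adding T cells. Select the most active version that gives nothing after cold exposure.

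Third, confirm the pathway. That version should give only background on an escape-deficient cage, and on HLA-A*01:01 cells without the receptor. TAP knockout should remove much of the response. Inhibitors of the proteasome, ERAP1 or ER-to-Golgi transport should remove nearly all of it without affecting pulsed minimal peptide, and a partial effect suggests that routes are mixed. Stay with interferon-gamma, because these drugs confound killing assays.

Finally, repeat the storage comparison as a dose titration with the new cage. Keep the cold plate for aged batches, since degradation could clip off the tail.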